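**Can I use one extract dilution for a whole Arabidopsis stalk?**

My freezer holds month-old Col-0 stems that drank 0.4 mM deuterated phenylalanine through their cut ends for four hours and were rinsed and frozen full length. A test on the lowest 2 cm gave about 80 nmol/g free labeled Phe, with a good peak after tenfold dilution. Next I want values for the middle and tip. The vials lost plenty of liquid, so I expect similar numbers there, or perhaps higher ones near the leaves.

Cut a few of those stems into successive 2 cm pieces and measure labeled and unlabeled Phe in each before diluting the rest. Above the bottom piece, expect something like a twentieth to a thirtieth of your basal reading, or about 3–4 nmol/g. A tenfold dilution could put that below your quantification limit.

Try the upper extracts undiluted, with standards centered near 4 nmol/g and running from about 0.2 to 100. Adjust once you see the peaks. Unlabeled Phe should stay in the tens of nmol/g all the way up, which helps distinguish poor labeling from failed extraction.

The liquid lost from your vials shows that water moved, but Phe need not travel as far. The actively lignifying base gets first access and seems to be a strong sink. Subtracting ordinary consumption from uptake won't rescue the prediction, because supplying Phe apparently makes the tissue use it faster.

The expected drop is not well established across doses and feeding times, so use your own profile to choose the final dilutions.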